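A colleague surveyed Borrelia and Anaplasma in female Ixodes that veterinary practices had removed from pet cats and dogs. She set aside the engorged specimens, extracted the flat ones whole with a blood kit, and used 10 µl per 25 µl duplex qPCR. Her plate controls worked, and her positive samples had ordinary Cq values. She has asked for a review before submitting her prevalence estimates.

Negative wells arise from uninfected ticks, but also from inhibitory extracts, which even flat ticks can yield after attachment. Such extracts can erase either target completely, so normal positives prove little. She should spike both targets into 40–50 negative extracts covering both hosts, testing 2, 5 and 10 µl against a spike-only control. She should count failures per target, choose a volume with none, probably 2 µl, and retest every negative there in duplicate. Findings vary between laboratories, and this will show whether her assay is affected.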